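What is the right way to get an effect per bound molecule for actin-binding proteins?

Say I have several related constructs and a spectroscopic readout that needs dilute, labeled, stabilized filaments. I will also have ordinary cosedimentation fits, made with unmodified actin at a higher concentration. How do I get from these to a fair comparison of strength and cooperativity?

A cosedimentation Kd and Bmax do not always carry over from one set of conditions to another. The established example is C0–C1 of cardiac myosin-binding protein C, where a switch like yours leaves about half the expected amount bound. The longer C0–C2 behaves as expected across its effective range. No one knows the cause or how many other proteins are affected, so each of your constructs needs its own check.

The stakes are large, since assuming twice the true occupancy halves the apparent effect per molecule and, at low occupancy, roughly halves the fitted cooperativity.

Repeat the cosedimentation using your spectroscopy recipe, with the same actin concentration, label, stabilizer, buffer and temperature. If the actin is fivefold more dilute, use five times the volume. Sample the full titration, divide moles of bound construct by moles of pelleted actin, and fit your signal against that ratio.

Finally, draw the extrapolated binding curves over the new points. Keep the old constants only for constructs and ranges where they agree, and use the measurements everywhere else.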